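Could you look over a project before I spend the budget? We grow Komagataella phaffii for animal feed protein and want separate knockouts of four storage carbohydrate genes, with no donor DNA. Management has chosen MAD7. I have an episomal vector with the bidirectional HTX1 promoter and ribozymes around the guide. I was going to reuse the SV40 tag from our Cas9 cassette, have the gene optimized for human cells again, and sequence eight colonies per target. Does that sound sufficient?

I would change the nuclease cassette before ordering. SV40 is a good nuclear localization signal for Cas9, but your proposed MAD7 would probably leave almost every colony unedited. The first two steps matter most and form a single decision.

1. Use the localization signal from K. phaffii Set7. The reading frame should run through all of MAD7, omit its stop codon, continue through the signal, and then stop. Drop SV40, as there is no evidence here on combining them.

2. Obtain a human-codon sequence known to work with Set7, and write "do not reoptimize" on the order. Depending on the version, you could get mutants in only about one colony in five or in the large majority. If you cannot get that sequence, try several in parallel, or take the developer's E. coli-optimized gene, which also works well with Set7. Avoid switching casually to Pichia codons, which can reduce colony yield and pair badly with this signal.

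3. Choose the guide scaffold that the developer specifies for E. coli. Expect only a modest benefit.

4. Try the plasmid on GUT1, with an empty-vector control. Record transformant numbers, test 40–70 randomly chosen colonies for impaired growth on glycerol, and sequence a handful. The recommendations come from one locus and one vector, so this is your check that they hold. If mutants are rare, revisit the signal and coding sequence along with the guide. If colonies are much scarcer than in the control, suspect toxicity.

5. Set the screen from the measured edited fraction p. Picking n colonies finds at least one mutant with probability 1 − (1 − p)^n. Your eight give about 34% if p is 0.05 and over 99% if it is 0.5.

6. Design several guides for each of your four genes, since they may edit much less readily than GUT1. For a stubborn target, ask whether Cas9 can be licensed, as it succeeds more often.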